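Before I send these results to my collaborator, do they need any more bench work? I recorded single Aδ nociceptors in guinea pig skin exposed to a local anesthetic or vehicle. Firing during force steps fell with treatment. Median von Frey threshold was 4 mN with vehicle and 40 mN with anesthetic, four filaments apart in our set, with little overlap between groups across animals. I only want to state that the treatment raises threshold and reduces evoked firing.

Filaments round thresholds up to the next available force, so a substantial shift can disappear between neighbors. That matters when matching medians are used to claim that threshold was spared, which calls for measuring first-spike force on a controlled ramp.

Your medians are four filaments apart, far more than rounding could explain, so your reading stands without new recordings. Run your usual comparison for ordered data, accounting for fibers from the same animal. Report higher thresholds and reduced firing, and list the filament forces you used.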